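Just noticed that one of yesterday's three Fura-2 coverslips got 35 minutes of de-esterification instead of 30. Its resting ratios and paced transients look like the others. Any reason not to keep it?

Keep it. Both 30 and 35 minutes are within the normal range for Fura-2 de-esterification, and five extra minutes is unlikely to cause meaningful dye leakage or compartmentalization. The matching resting ratios and paced transients support that.

Note the actual time in your records, apply your usual quality criteria and analyze it with the other two.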